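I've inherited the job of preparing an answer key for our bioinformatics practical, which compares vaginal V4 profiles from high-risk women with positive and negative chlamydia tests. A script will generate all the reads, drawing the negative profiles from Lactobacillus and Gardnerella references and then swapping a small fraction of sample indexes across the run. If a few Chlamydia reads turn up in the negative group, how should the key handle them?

With real high-risk patients I'd keep those reads and test another swab by qPCR, because a few confirmed cases show that clinical testing can miss chlamydial DNA that sequencing finds. That requires a woman whose true status could differ from her test result.

Here the script builds the negatives without Chlamydia, so any such reads arrive through the index swaps. They are cross-talk by construction. My key will apply the usual cross-talk filter, leave every negative label in place and compare the groups as generated.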